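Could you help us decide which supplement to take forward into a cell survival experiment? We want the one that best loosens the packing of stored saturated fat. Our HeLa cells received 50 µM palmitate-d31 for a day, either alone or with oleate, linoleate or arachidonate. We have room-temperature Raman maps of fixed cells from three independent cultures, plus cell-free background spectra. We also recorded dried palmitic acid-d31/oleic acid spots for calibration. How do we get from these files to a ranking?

First, record a new calibration using DPPC-d62 and unlabeled DOPC. Every supplement will be judged against your palmitate-only droplets, which are likely to be highly ordered. Your fatty acid spots change shape with ratio, but cannot be relied on to reproduce that narrow, low-wavenumber band, so they could distort every effect you estimate. The phospholipid pair reaches from roughly that state to fluid droplets.

1. Combine the lipids in chloroform at x = DOPC/DPPC-d62 from 0 to 8, every 0.5. Dry them on calcium fluoride and measure around ten places per spot at room temperature.
2. Make sure those places agree. Overlay the standards on your palmitate-only and arachidonate droplets to confirm both extremes. The choice of standards rests mainly on visual matches, so take tolerances from your replicates.
3. Trim the references to 2000–2300 cm⁻¹, subtract their slopes, and normalize. Regress intensity on x at each wavenumber with piecewise cubic Hermite polynomials, using knots at 0, 2, 4, 6 and 8, to get y(x).
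4. Mask weak pixels and fit the rest by least squares to αy(x) + βb + γν + δ. Here b is your background and ν is wavenumber. Neither α nor β may be negative.
5. Examine the residuals, particularly in the controls, which should sit near x = 0. Mark droplets peaking below pure DPPC-d62 as out of range, since their disorder is probably overstated.
6. Summarize droplet x within each culture, then rank supplements by the rise over control. Droplets rich in unsaturated fat may reach about 5–8.
7. If you want a conformational scale, simulate matching bilayers and fit their palmitoyl gauche/trans ratio to p + rxⁿ/(q + xⁿ). This assumes that conformation governs band shape.

Disorder levels off at high x, so treat candidates near the top as tied and carry them forward together. The ranking reflects chain order and does not measure viscosity or composition.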